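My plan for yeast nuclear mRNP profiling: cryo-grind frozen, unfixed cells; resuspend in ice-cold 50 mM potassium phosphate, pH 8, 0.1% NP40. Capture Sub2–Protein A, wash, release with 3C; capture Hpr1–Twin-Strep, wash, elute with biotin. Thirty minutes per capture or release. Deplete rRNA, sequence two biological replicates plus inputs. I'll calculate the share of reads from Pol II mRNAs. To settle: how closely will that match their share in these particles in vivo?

Let's start with what a read represents: RNA that survived both captures, escaped rRNA depletion and entered the library. Our denominator is therefore non-ribosomal, library-compatible RNA, and we need the same denominator for the particles in vivo.

What else could supply those reads? Grinding exposes the particles to cytoplasmic and mitochondrial RNA. To dominate, that RNA must follow Sub2 through washing and protease release, then follow Hpr1 through another wash and biotin elution. Two different captures with specific elutions should remove most bead background. Mitochondrial transcripts give us a useful check, since they should fall sharply relative to input.

RNA could also bind the complexes themselves, since we have unfixed material in low salt for at least ninety minutes. But cold conditions and diluted ATP slow Sub2 cycling, and assembled particles hold their RNA through many contacts. Any exchange would also largely swap one mRNA for another. That could alter transcript rankings while barely moving the class total. As a rough illustration, if the true share were 90% and a tenth of our reads came from background containing 70% mRNA, we would measure 88%.

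Now suppose we captured no real particles. We would expect very little RNA, with an input-like profile that could still be rich in mRNA. Evidence of nuclear origin therefore comes from yield and enrichment over input, including intron-containing transcripts.

We should expect a large mRNA majority that approximates the in vivo share of non-ribosomal RNA in these particles, roughly within several percentage points to ten. We should report it as a share of rRNA-depleted reads.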